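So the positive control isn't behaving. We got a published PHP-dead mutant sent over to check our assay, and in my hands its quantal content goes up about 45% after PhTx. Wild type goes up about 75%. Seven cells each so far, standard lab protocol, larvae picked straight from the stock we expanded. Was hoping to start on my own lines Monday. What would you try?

I'd check the stock first, since heterozygotes or contaminants among your larvae could easily give that intermediate result. Wild type at 75% says the toxin and basic assay work.

1. Confirm the genotype. If the stock is balanced, select against a marker visible in larvae, such as GFP or Tubby, since plain CyO won't show. PCR or sequence individual larvae, ideally alongside the original vial.
2. Look at the scatter. With seven cells, 45% may be distinguishable from neither zero nor wild type. Plot EPSPs by animal: a true block leaves them reduced roughly in proportion to the minis, while two clusters suggest mixed genotypes.
3. Match the published conditions, especially calcium and magnesium. Some mutants fail to express PHP at 0.3 to 0.5 mM calcium yet compensate at slightly higher levels, so if your saline differs, try both recipes side by side. Check whether they used the allele over a deficiency, and normalise to the mutant's own untreated baseline.

Then repeat blind with 10 to 12 cells per genotype and treatment, from at least five larvae each, saving the carcasses for genotyping. Ten minutes in 20 µM PhTx should roughly halve the minis in both genotypes.

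If verified mutants still compensate, request fresh flies or another control, such as dysbindin or rim. You can start your lines on Monday with wild type interleaved, but treat the results as provisional until the control works.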